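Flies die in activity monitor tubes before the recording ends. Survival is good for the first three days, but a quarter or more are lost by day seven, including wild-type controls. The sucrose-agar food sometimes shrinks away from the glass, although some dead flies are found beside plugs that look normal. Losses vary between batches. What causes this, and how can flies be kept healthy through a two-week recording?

The likeliest cause is food drying out. Shrinking plugs and deaths after day three fit well, and a plug that looks normal can have a hard, dry surface. Batch differences probably reflect tube age, sealing or how long the agar boiled.

Make fresh 5% sucrose with 2% agar, replacing any water lost during heating, and fill about 2 cm of each tube. Once condensation clears, dip the food end twice in paraffin wax and check for pinholes. Store tubes sealed at 4°C and use them within a week. Record at 25°C and 60 to 70% humidity, away from the fan, adding water trays if needed. Load flies aged two to five days, with minimal CO2.

If deaths continue on moist food, suspect microbes or dirty glass, especially with slimy plugs, and wash, rinse thoroughly and autoclave the tubes. Nutrition comes next, since sucrose lacks protein, although healthy males usually manage two weeks. Use males or virgins so larvae don't churn the food.

To find out quickly, run 16 wild types each in old and fresh tubes, and weigh a few empty of flies from each batch daily. Faster weight loss in the batch with more deaths points to drying. If losses persist, transfer flies to fresh tubes every five days during the light period and exclude those days from analysis.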